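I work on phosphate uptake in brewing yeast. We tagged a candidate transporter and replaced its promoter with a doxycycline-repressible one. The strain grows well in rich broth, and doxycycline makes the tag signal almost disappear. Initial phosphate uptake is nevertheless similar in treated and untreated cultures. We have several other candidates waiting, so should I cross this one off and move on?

Keep it until you know whether the untreated strain transports normally. The replacement promoter may underproduce the protein, or the tag may disable it. Both cultures would then be defective, and rich broth could hide the problem.

1. Grow the original yeast and the engineered strain to the same phase in the same medium, each with and without doxycycline. Measure initial uptake per cell.

2. Start with B, the untreated engineered rate divided by the untreated original rate. This reveals any loss that your present comparison cancels.

3. Calculate W, the treated engineered rate divided by the untreated engineered rate. If doxycycline leaves the original yeast unaffected, B × W is the share of normal uptake remaining. Put confidence intervals on all three.

4. If B is low and W is near one, uptake was compromised before repression. Look for the cause using independent transformants, a tag-only strain and an antibody against the native protein.

5. If both are near one, leftover protein or another transporter may be enough. Test a deletion and check paralogue expression before dropping the candidate.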